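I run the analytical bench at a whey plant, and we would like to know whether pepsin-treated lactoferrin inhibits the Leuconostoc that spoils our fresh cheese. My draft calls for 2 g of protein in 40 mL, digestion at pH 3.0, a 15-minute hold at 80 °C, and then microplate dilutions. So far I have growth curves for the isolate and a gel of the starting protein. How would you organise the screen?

The step most likely to mislead you is the 80 °C hold. It can leave a lactoferrin digest with only about a twentieth of its potency, while replicates still agree beautifully. People trust it because lactoferricin is heat stable, but a whole digest may work through larger fragments or several peptides together. Whether the loss applies to your Leuconostoc is uncertain, so build in a check.

Add 60 mg of pepsin to your 40 mL and incubate for four hours at 37 °C. Slowly titrate 20 mL with 1 M NaOH until the reading settles at pH 8.0. This inactivates the enzyme and gives your main sample. Heat the remainder as drafted, then match its pH and salt.

Freeze-dry both whole, and check a gel for surviving lactoferrin. Determine minimum inhibitory concentrations as starting protein, at a single endpoint, beside undigested protein and an enzyme blank containing equal salt. Repeat with independent digests. Needing fourfold or more of the heated material suggests real damage, whereas one dilution is noise.

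Judge the candidate on the unheated sample, which may still be weak against this species, and confirm any success in cheese.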